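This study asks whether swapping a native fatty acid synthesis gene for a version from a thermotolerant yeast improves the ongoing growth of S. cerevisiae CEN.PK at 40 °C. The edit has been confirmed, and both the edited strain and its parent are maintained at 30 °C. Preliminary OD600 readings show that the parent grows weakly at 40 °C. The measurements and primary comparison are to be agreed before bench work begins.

Densities recorded just after warming come from cells whose contents were partly made at 30 °C. This carryover may explain why a benefit can go undetected for a day or two, although neither the cause nor the duration is established. Our endpoint will therefore be 24-hour density after growth has settled.

**Data collection.** Five colonies per strain will be precultured separately, then grown in 20 mL of YPD at 200 rpm and 40 ± 0.5 °C. Cultures will start at OD600 0.1 and be returned to that density in fresh medium after each 24-hour measurement. An identical series will run at 30 °C to assess heat specificity.

**Stopping rule.** Seven passages are scheduled, regardless of early similarity. We will add passages if either strain's plotted densities are still rising or falling. Significance will play no part in stopping.

**Primary comparison.** A two-sided Welch's t-test will compare five values per strain, each being one lineage's mean over its last three passages. We will report every passage and claim improvement only if the lead is consistent across lineages and consecutive days.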